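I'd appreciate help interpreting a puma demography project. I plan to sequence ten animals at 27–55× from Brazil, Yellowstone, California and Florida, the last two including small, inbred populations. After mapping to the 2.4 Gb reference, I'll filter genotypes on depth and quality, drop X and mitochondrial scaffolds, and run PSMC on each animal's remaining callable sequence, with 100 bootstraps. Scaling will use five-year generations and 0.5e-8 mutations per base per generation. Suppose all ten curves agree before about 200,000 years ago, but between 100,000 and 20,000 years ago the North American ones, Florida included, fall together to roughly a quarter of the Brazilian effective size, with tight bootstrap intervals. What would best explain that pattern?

The best explanation is a bottleneck in the shared ancestors of your North American pumas, after they began separating from the South American lineage. A founder event during northward expansion would fit well, perhaps prolonged by restricted habitat during the last glaciation.

The curves agree before about 200,000 years ago because, that far back, all ten genomes are sampling the same ancestral population. Their later separation marks roughly when the histories began to differ. The North American curves then fall together because those animals inherited the same reduced pool of ancestry. Independent declines in Florida, California and Yellowstone would be unlikely to match in both timing and depth.

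The inbred animals deserve a thought, since long runs of homozygosity look like a very small population to PSMC. However, megabase-scale runs come from ancestors within the last few tens of generations, whereas your decline lies 4,000 to 20,000 generations back. Those runs mainly affect the youngest time intervals. If they were driving the older decline, its depth should vary with each animal's inbreeding, and Yellowstone should stand apart from Florida. Their agreement shows that recent inbreeding isn't the explanation. Coverage of 27–55× is also ample for calling heterozygous sites, so missed variants are an unlikely source of a fourfold difference.

The dates depend on your scaling. Doubling the mutation rate would halve both the times and the effective sizes, leaving the fourfold contrast intact, and the bootstrap intervals don't include that uncertainty. Effective size also reflects connectivity, so the ratio shouldn't be read as a head count.

I would describe this as a shared Late Pleistocene reduction in North American effective size to about a quarter of the Brazilian value, consistent with a founding bottleneck and long predating the modern isolation of Florida and California pumas.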